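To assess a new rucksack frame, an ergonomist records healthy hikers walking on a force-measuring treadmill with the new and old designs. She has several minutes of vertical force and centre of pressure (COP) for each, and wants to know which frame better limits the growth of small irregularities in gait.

Exponentially growing separations give a straight line in mean log separation, y(t), until the limited range of movement flattens it. In ordinary treadmill walking this takes roughly 0.5–0.75 stride for vertical force, 1.5–2 for mediolateral COP and longer for anteroposterior COP, which waveform period does not predict. Equal time windows therefore cover unequal portions of the rise. To match the portions, calculate f(t) = [y(t) − y(0)]/[max(y) − y(0)] and fit y between the first crossings of f = 0.1 and 0.9. Loads may alter the timings, so confirm that each fit spans the rapid rise.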